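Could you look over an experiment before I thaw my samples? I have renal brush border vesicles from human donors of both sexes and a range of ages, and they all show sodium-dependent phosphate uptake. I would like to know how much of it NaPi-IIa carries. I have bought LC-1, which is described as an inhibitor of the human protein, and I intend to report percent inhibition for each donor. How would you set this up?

Phosphate enters your vesicles through NaPi-IIa, through its SLC34 relatives NaPi-IIb and NaPi-IIc, and through carriers outside that family. LC-1 blocks the whole family, whatever its description says. Your percent inhibition would therefore exceed the NaPi-IIa share by around 20–40 points, which could double the answer for an older donor. A mouse pilot would give no warning, since NaPi-IIb/c carries almost nothing there.

Order the selective NaPi-IIa inhibitor BAY-767 before you thaw anything. Titrate it and LC-1 from 1 nM to 100 µM in your own vesicles, since potency in cultured cells may not carry over. Expect the strongest block with 100 µM in the uptake solution, which is also the solubility limit for both.

Next, divide every preparation among vehicle, BAY-767, and LC-1. Run triplicates in NaCl and in KCl, all at 1% DMSO. Stay in the linear phase, for which ten seconds at 25°C and pH 7.4 is suitable. Subtract each treatment's KCl value from its NaCl value to get V for vehicle, S for BAY-767, and P for LC-1.

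The percentage you want is 100 × (V − S)/V. Your LC-1 tubes then give NaPi-IIb/c as 100 × (S − P)/V and non-SLC34 uptake as 100 × P/V. Work donor by donor, and keep ages and sexes apart.

Before trusting the numbers, confirm that V ≥ S ≥ P within error and that both compounds spare sodium-independent phosphate uptake and sodium-dependent leucine uptake. Look for plateaus in your titrations, too. Partial block by BAY-767 credits some NaPi-IIa activity to NaPi-IIb/c, cross-inhibition does the opposite, and partial block by LC-1 enlarges the remainder.

When you write up, leave NaPi-IIb/c combined and the remainder unidentified. The expected human shares rest on few kidneys, so rely on your own values, and describe them as vesicle uptake rather than reabsorption in people.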